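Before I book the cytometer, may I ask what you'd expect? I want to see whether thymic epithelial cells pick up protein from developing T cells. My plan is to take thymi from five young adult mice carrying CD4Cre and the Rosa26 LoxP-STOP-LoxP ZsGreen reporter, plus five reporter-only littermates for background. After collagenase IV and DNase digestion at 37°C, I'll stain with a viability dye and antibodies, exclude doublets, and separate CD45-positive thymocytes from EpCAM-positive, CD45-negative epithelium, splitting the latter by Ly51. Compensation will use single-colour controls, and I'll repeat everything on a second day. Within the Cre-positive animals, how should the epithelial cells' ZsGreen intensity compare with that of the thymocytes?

Let's see, CD4Cre switches on around the double-positive stage, so most thymocytes will make ZsGreen continuously from the recombined locus and be very bright. Epithelial cells shouldn't recombine it. They would hold only what they acquire from their neighbours, probably a small share of a thymocyte's supply, with some of that being degraded.

What about thymocytes hiding in the epithelial gate? Doublet exclusion and CD45 staining should remove most attached ones. Cortical nurse cells can enclose whole thymocytes and shield them from antibody, so you may get some very bright, high-scatter Ly51-positive events. I wouldn't count those as protein uptake, but they shouldn't set the median for the epithelium overall. Epithelium is also more autofluorescent than lymphocytes, which your reporter-only littermates account for.

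So I'd expect the epithelial cells to be much dimmer than the thymocytes, at a rough guess by one to two orders of magnitude, with any uptake appearing as a shift above the matching littermate subset. Set the detector to keep the thymocytes on scale.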